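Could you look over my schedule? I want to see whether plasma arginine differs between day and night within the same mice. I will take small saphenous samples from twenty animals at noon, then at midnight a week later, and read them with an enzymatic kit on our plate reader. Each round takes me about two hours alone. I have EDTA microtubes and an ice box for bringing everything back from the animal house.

Arginine can keep disappearing from chilled mouse blood, probably through arginase, whichever assay follows. Two hours can leave it below 20 µM, with ornithine above 150 µM, even after clean draws. That could swamp your day–night difference.

Take a microcentrifuge and dry ice with you. Spin each sample immediately and quick-freeze its plasma before bleeding the next mouse. Store at −80°C and deproteinize promptly on thawing, using a kit-compatible procedure. The evidence is preliminary and no safe delay is known, so test any unavoidable wait against immediately separated portions of the same blood.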